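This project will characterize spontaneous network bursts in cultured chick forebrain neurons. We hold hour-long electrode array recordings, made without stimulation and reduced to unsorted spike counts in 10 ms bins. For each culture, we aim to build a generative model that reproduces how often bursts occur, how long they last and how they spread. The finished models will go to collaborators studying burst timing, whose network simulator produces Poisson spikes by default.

We will fit a coupled negative-binomial GLM and deliver its count distribution as part of the model, because that distribution is likely to govern burst duration.

The mean count will be λ = λmax/(1 + exp(−H))^γ, with H comprising bias and filtered spikes less adaptation. Both λmax and γ will be estimated. We will avoid exponential nonlinearities, which seldom support bursting.

The shape r will be fixed near the mean count dividing quiet periods from bursts, initially at five times the median electrode's mean. Adaptation variables will replace self-history filters and follow c ← c(1 − dt/τ) + S·dt/τ for count S. About five timescales and gains, common to all electrodes, will be fitted to capture recovery after bursts.

Acceptance will depend on free-running simulations matching recorded burst durations, sizes, intervals and activation order. Accuracy one step ahead will not suffice, since a model can achieve it without ever generating a burst.

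The handover is the critical step. Collaborators will draw g from Gamma(shape r, scale 1/r), separately for each electrode and bin, and then sample Poisson(gλ), which recovers the fitted distribution exactly. Omitting g might seem merely to remove some triggers for bursts. However, the excess variance, λ²/r, is concentrated inside bursts. There, high counts contribute little further drive, while successive zeros can collapse the active state, so the noise appears mainly to end bursts.

We will accordingly treat two Poisson variants separately. With parameters held fixed, we expect bursts that stay frequent and run longer. With parameters re-estimated under a Poisson likelihood, we expect very sparse bursting, as those couplings seem unable to maintain the active state.

These predictions rest on slender, qualitative evidence and may weaken if burst means stay well below r or adaptation alone ends bursts. We will report measured rates and durations for all three versions, and make no claims about stimulated networks.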